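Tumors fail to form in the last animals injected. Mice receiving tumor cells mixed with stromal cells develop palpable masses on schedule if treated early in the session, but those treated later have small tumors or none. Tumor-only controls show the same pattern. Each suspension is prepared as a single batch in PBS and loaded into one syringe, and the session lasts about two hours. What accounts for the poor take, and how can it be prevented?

The late animals are most likely receiving too few viable cells. Since the controls fail too, the stromal cells are not to blame. There are three likely contributors:

- Cells die during two hours in PBS, especially at room temperature. Hold them on ice in HBSS or serum-free medium, and prepare staggered batches that are each used within 30 to 45 minutes.
- Cells settle in the syringe within minutes, making doses unequal. Keep the suspension in tubes, mix gently before each animal, and load one dose at a time.
- Cells clump and lodge in the hub or needle. Pass them through a 70 µm strainer before counting, and use a 25 to 27 gauge needle.

To tell these apart, run a mock session, expelling a dose into a tube at 0, 30, 60 and 120 minutes and counting with trypan blue. Falling viability indicates death, while falling total counts indicate settling or clumping. Replate the samples too, because dye exclusion can miss cells that will no longer grow.

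If take remains poor, split the session or use cold 50% Matrigel in all groups, which slows settling and supports engraftment. Alternate animals between groups and record injection times, so that any remaining decline cannot masquerade as a treatment effect.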